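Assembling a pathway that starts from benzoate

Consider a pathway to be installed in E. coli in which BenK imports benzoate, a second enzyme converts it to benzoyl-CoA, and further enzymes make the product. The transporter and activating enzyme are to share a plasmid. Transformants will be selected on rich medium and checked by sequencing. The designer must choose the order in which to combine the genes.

The customary approach is to build the smallest module and extend it, which assumes that a part is always easier to clone than the whole. Here that assumption fails. BenK clones alone, as does a CoA ligase or CoA-transferase, but transporter and enzyme together yield no correct clones in E. coli on rich medium, even without added benzoate. A larger plasmid that also encodes benzoyl-CoA-consuming enzymes is obtainable. The probable cause is that background expression locks up free CoA in a thioester the host cannot use.

Begin by examining every planned plasmid, however temporary, for the unaccompanied pair. Wherever it occurs, add the consuming genes in the same assembly. One workable set is bbsABCD from Geobacter metallireducens. Because the rate of consumption required is not established, a sluggish substitute cannot be assumed to serve equally well.

Toxic constructs select for mutants, so follow sequencing with a thioester assay and a check that benzoate retards growth more than in cells lacking the transporter. Treat import, activation and consumption as the first unit of construction.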